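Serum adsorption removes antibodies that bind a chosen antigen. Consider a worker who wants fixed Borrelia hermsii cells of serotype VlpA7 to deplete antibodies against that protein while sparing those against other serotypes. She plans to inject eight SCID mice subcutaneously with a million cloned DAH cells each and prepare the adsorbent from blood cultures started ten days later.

The customary approach trusts an antibody-free host to preserve the clone, but gene conversion at the vmp expression locus operates regardless of antibody. Most of these cultures will include variants as well as the founder, which persists for lack of an adaptive response. Such an adsorbent can remove antibodies it was meant to spare.

The worker should first sample the inoculum and a few animals on days 3 and 10, testing each sample fresh and after culture. Expression-locus amplicons are compared by HindIII digestion and sequencing, with a prepared mixture establishing sensitivity. Unexpected bands and overlapping peaks reveal variants.

Switching within the mouse is a reasonable working guess. Finding the same variants in the inoculum would undercut it and make recloning the thing to try. Finding them in cultures but never in fresh blood would shift suspicion to outgrowth and argue for shortening it.

If mixtures are restricted to day 10, she should try an adsorbent harvested near day 3, provided there are enough cells, and combine only cultures that pass individual typing.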